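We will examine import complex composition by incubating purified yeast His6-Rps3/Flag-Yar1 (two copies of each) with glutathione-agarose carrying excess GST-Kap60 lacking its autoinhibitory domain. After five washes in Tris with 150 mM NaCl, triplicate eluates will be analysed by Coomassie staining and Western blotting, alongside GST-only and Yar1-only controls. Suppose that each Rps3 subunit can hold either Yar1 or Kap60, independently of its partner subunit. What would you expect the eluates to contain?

Expect GST-Kap60 and Rps3, with little or no Yar1. Any Yar1 should be well below the input proportion, perhaps visible only on the Flag blot, and neither control should retain appreciable Rps3 or Yar1.

Independent subunits do permit a mixed complex, with Kap60 on one Rps3 and Yar1 on the other, but nothing protects that second site. Kap60 is in excess and lacks its autoinhibitory domain, so it competes strongly at both. Once a dimer is captured, its other subunit faces a high local concentration of Kap60, helped by GST dimerisation. Displaced Yar1 is then washed away. For illustration, if Kap60 occupied 95% of sites, only about one captured dimer in ten would carry Yar1. More would remain if exchange were slow or the second site were hard to reach.

An eluate lacking Yar1 would therefore not rule out mixed complexes. Check the unbound fraction for released Yar1, then titrate soluble Kap60 from substoichiometric amounts and purify sequentially through Flag and GST to detect complexes containing all three proteins.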